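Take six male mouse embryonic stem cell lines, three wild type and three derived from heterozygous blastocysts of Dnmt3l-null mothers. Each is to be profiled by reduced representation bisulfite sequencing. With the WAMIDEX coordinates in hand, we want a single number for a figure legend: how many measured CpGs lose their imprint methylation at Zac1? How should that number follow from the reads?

Counting only within the coordinates would leave out roughly half or more of the answer. One methylated allele and one unmethylated allele give (100% + 0%)/2 = 50%. Without oocyte DNMT3L, the maternal term collapses, leaving almost zero. That fall identifies imprint loss, and at Zac1 it occurs outside the listed intervals too.

So test CpGs genome-wide, requiring 20 or more reads per sample, a difference of at least 25 percentage points and q ≤ 0.01. Inspect Zac1's gaps and flanks, merge or extend its intervals over adjoining hits showing that fall, and put the resulting count and coordinates in the legend.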